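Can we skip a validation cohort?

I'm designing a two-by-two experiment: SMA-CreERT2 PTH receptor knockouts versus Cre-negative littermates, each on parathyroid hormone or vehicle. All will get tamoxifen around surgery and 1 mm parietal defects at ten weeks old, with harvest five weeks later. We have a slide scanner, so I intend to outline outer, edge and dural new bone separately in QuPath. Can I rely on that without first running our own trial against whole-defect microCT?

Best answer: Yes. Tracing by site is known to detect this deletion's effect under PTH, at your defect size, age and time point. Drawing the outlines on scanned slides measures the same areas.

Agreement with microCT would also be a poor test of your measurements, since the pooled readout can miss this very effect. Expect reduced bone at the outer surface and leading edge. Dural bone, around three-fifths of the new growth, changes little because the driver reaches few of the cells making it.

Protect both surfaces during dissection, then scan H&E-stained, 10 μm sagittal sections from the center of each decalcified defect. Use the cement line, staining and collagen alignment to find the original bone. Set up three annotation classes for growth above its outer cortex, beyond its cut end and beneath its inner cortex, and let the outlines run outside the hole.

Register outer and edge areas as your primary outcomes, run the full experiment, and test the genotype-by-treatment interaction within each site.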